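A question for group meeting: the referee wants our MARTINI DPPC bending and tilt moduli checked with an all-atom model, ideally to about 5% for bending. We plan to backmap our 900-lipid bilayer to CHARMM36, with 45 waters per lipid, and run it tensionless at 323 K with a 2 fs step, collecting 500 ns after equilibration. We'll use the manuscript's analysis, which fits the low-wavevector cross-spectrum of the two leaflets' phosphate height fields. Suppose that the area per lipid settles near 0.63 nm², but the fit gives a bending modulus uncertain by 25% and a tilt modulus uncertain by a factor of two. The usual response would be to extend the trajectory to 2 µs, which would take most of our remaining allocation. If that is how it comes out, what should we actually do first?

Let's see what the extension buys. If the error is statistical, quadrupling the trajectory takes 25% to about 12.5%, and reaching 5% would need about 12.5 µs. We would spend the allocation and probably still miss the target.

Could the membrane be at fault? We are only about 9 K above DPPC's melting transition, but 0.63 nm² indicates a fluid bilayer. Forty-five waters per lipid is full hydration, and the time step is routine. Backmapping carries over MARTINI's undulations, but these should largely relax during equilibration.

The box also decides which wavelengths we see. With 450 lipids per leaflet, it is about 17 nm wide, so our lowest wavevector is 0.37 nm⁻¹ and only a handful of distinct values lie below 1 nm⁻¹. From those slow modes we must separate a bending term in q⁻⁴ from a tilt term in q⁻², so the parameters can trade off. Could we fit further out? Phosphates mark the surface, but they also protrude and follow thickness changes. The cross-spectrum removes independent leaflet noise on average, but correlated thickness motion remains, so widening the fit risks bias.

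That points to the observable as the likely limit, and our trajectory also contains lipid orientations. For head-to-tail directors, the longitudinal spectrum goes as kT/(κq²), giving the bending modulus without a competing tilt term. The transverse spectrum separately gives tilt, together with twist. These relations typically hold down to wavelengths of a few bilayer thicknesses or somewhat less, which suits our box and lets faster modes contribute.

So we should first reanalyse the existing 500 ns using director spectra, and hold the allocation. We should check that q² times the longitudinal spectrum has a plateau within block-averaged errors, and run the same analysis on the MARTINI trajectory so that a change of method isn't mistaken for a force-field difference. I am confident this is the right first move, though reaching 5% is plausible rather than assured.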